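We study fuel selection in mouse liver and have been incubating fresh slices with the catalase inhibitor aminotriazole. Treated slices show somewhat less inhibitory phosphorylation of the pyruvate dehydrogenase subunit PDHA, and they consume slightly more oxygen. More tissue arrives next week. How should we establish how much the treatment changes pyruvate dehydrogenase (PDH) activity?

Spend the new tissue on a direct enzyme assay, and be prepared for a decrease. Blocking catalase lets peroxide accumulate. In human cells, peroxide can reversibly oxidize three cysteines of the E2 subunit, DLAT, and this inhibition can outweigh the loss of PDHA phosphorylation.

Isolate mitochondria from treated and vehicle slices of each liver, with phosphatase inhibitors present. Check every buffer for reductants such as DTT, which could erase the effect. Calculate PDH rate per milligram of protein, then divide treated by vehicle for each animal. Include slices given the antioxidant Trolox alongside the inhibitor, since recovery would support oxidation, although Trolox can also lower phosphorylation.

Repeat the oxygen readings with and without a glutaminase inhibitor. Stressed cells can respire faster on glutamine while PDH slows.

Treat inhibition in liver as a prediction for your assay to test. Tissue evidence is sparse and correlative, and findings vary among laboratories. For now, report that phosphorylation fell and that activity, which was not measured, may have fallen too.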